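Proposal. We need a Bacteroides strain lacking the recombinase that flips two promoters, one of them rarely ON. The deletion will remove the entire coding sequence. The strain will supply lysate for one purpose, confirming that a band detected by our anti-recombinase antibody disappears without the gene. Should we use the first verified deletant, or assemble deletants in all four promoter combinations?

Review. A leftover protein fragment would be the obvious concern, but no coding sequence will remain. The plan does involve freezing an uneven switch, which tends to yield clones in the majority state. Your deletant will probably carry the common orientations, and anyone comparing combinations would do well to restore the recombinase on a plasmid, then cure it, to reach the others.

That bias matters only when the answer depends on which combination was caught. You need a cell that cannot make the recombinase, and every deletant meets that requirement, whichever way its promoters point. Take the first verified one, load its lysate beside an equal amount of wild-type lysate, and see whether the band disappears.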